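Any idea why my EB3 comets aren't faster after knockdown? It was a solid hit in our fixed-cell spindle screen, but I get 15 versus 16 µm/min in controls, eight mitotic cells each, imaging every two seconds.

Most likely the knockdown doesn't change growth speed much. A fixed-cell spindle phenotype can come just as easily from altered catastrophe, nucleation, motor activity or pole organisation, so both results may be right. Your speeds are plausible, and 15 versus 16 µm/min is effectively no difference. Eight cells could hide a 10% change, but a large increase is unlikely if those cells were depleted.

That is the next thing to check, because the cells you filmed may have escaped knockdown, especially if you picked tidy spindles or cotransfected EB3. Use the screen's cell line, siRNA and timing, confirm depletion, and fix a parallel coverslip to score the original phenotype. If the phenotype is missing, sort out the transfection. If it is there, confirm it with a second siRNA or a rescue, since the hit could also be off-target.

The measurement could be blunting a difference too. At two-second intervals comets move about 0.5 µm per frame, which invites mislinking in a crowded spindle. Image one plane every 0.5 to 1 second for a minute, in dim EB3 cells at a verified 37 °C, and check some tracks against kymographs. Monopolar spindles, made with 100 µM monastrol or 5 µM STLC for two to three hours, are easier to track and put every cell at the same stage.

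I'd do one decisive round with about 20 comets per cell and 10 to 15 cells per condition in each of three experiments, analysed blind and compared by experiment means. Include low nanomolar taxol or partial ch-TOG depletion to show you can detect a shift in speed.

If speed is still unchanged, accept that and measure comet number, growth duration and track length, which you can start on with your existing movies. More or fewer comets suggest altered nucleation or rescue, and longer runs suggest fewer catastrophes. If those are normal too, look at cold-stable kinetochore fibres and pole focusing. If the screen scored taxol-rescued monoaster asymmetry, losing an assembly promoter can also give that. This may not hold in your cells, so check for slower spindle regrowth after an hour on ice.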